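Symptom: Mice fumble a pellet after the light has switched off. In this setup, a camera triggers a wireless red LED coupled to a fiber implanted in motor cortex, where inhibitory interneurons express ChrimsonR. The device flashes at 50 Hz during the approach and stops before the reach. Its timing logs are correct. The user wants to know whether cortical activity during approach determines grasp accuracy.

Cortex may still be suppressed during the reach. Rapid interneuron stimulation can leave inhibition lasting well beyond channel and synaptic decay, and fading the LED may not cure it. Try 10 Hz with 2 ms pulses and 2 mW entering the implant. This setting is only lightly tested, so record spikes in awake mice at 5, 10, 20 and 40 Hz. Select the lowest frequency that nearly eliminates firing, including between flashes, and confirm that activity returns by reach onset. Then repeat the behavior before attributing the fumbles to the approach period.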